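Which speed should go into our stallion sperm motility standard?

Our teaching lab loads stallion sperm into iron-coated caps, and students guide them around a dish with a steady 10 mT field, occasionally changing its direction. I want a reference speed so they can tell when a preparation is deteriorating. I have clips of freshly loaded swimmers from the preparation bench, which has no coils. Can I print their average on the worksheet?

Measure the reference in the students' field, or a deteriorating sample could pass as fresh. With bull sperm, magnetic alignment of the cap can add roughly 60% to speed while the beat rate stays the same. The probable reason is that the tail changes its stroke when the head is less free to swing. Support for that number is limited, and it may not carry over to horses.

Film fresh swimmers in each cap type at 0 and 10 mT, for three seconds at about 500 frames per second. Calculate path speed after smoothing over 0.1 seconds, and count cycles of tail curvature per second to get frequency. Speed divided by frequency gives travel per beat. If this rises while frequency holds steady, you have the expected pattern.

Next, turn the coils off and on around one swimmer to check reversibility, and look for drifting empty caps in case the field is pulling them. Print the field-on speed with its cap type, medium and temperature. If students time a straight crossing, quote progress along that line, because tracks may spiral.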